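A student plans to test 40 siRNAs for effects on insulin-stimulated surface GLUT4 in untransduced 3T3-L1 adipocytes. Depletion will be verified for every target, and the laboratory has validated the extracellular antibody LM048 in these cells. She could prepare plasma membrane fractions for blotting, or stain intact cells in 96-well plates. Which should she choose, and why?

Model answer: Failed silencing is the obvious concern, but she will verify each knockdown.

A plate screen for trafficking often reads a substitute for the real cargo, and a substitute can look healthy yet fail to register gene depletion. Tagged GLUT4 can do this, for unknown reasons, producing false negatives unless it is qualified against parental cells. That problem requires a reporter, however, and untransduced cells have none. Both her options measure endogenous GLUT4.

She should choose plate staining, which handles 40 targets with much less material and labour. She should stimulate for 20 minutes with 0, 1 and 100 nM insulin, label live cells in the cold without glucose, fix them, and compare each knockdown directly with non-targeting wells.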